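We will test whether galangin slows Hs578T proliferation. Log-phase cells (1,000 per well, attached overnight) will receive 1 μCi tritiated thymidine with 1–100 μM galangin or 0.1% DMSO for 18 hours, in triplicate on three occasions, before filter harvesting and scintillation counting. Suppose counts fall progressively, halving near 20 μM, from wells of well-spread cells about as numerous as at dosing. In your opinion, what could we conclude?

My first question is whether the counts fall because galangin kills the cells, which is conceivable at up to 100 μM. For death to halve the signal, though, something like half the cells would have to be lost or dying, and I would expect sparse wells with rounded cells and debris. These wells hold well-spread cells in about their starting numbers, so killing is unlikely to explain much of the fall. Untreated Hs578T cells would increase only by roughly a third to a half in 18 hours, so steady numbers fit slowed growth.

I also wonder about label uptake, because some flavonoids inhibit nucleoside transport and galangin is present alongside the thymidine. Transport would have to become limiting throughout a long labelling period to explain the whole effect. It could shift the apparent potency, but the lack of an evident rise in cell number points the same way as the counts. Counting cells after two or three days would confirm the size of the growth effect.

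I would conclude that galangin inhibits thymidine incorporation in a dose-dependent way, with half-inhibition near 20 μM, most likely by reducing DNA synthesis and slowing proliferation without substantial killing over 18 hours. The result does not identify the cell-cycle stage affected or show whether the cells recover.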